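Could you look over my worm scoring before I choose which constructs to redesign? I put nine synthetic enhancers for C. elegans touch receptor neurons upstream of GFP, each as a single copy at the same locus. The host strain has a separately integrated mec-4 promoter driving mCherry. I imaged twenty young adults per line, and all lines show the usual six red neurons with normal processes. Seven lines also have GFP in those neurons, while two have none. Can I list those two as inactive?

Yes, you can. A blank reporter is ambiguous when the line might have lost its target neurons or changed their identity. In that case you would stain for an independent marker and withhold judgment if it were missing too. Your mec-4 label already shows that the touch neurons are present and properly specified in both dark lines, so staining would add nothing. Record "no GFP detected in mCherry-positive touch receptor neurons of young adults," give the worm counts, and report seven of nine designs as active. Then go ahead with redesigning the other two.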